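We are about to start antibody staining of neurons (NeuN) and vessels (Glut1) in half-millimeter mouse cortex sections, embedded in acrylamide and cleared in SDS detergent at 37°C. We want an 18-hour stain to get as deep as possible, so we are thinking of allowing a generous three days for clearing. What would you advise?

Make two days your default. With tissue prepared like yours, an 18-hour stain for either marker gets less deep after three days in SDS than after two. Results do differ between labs, so try one, two and three days on matched sections, keeping washing, staining and imaging constant. Through the full thickness, compare brightness above background and the depth where it drops to half its peak, since faint binding can look like deep staining. Keep three days only if it is no worse. Otherwise, take the best shorter time that lets you image the center.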